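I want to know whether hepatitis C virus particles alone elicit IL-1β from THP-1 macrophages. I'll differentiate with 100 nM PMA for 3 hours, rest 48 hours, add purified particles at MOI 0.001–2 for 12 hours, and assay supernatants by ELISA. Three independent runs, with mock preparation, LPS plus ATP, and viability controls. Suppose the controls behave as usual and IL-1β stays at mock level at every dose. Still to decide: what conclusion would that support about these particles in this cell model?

If this negative result were wrong, the fault would have to lie in something that the virus needs but LPS plus ATP does not. Mature IL-1β release usually requires both induction of the precursor and inflammasome activation. A normal positive control shows that the cells can do both and that the ELISA detects the product, but it does not test particle uptake or viral RNA sensing.

The differentiation schedule is one candidate. A short PMA pulse followed by a long rest could leave less residual pro-IL-1β than overnight treatment, or somewhat different sensing capacity. To hide a real response, however, it would have to remove viral responsiveness almost completely while sparing the LPS response. Three hours at 100 nM is an established way to differentiate THP-1 cells, and the resulting cells are phagocytic and responsive. Resting also lowers PMA-driven background, which suits the question of whether particles act alone. A response that appeared only in freshly PMA-primed cells would show that the particles can supply a second signal, which is a different claim.

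The other candidate is inadequate exposure. THP-1 cells support little or no productive HCV infection, but uptake by macrophages does not require it. HCV preparations also usually contain many physical particles per infectious unit, so an MOI of 2 is a substantial exposure, and 12 hours is a reasonable interval for a direct innate response. Much higher doses or later effects remain untested, but that only sets the scope of the finding.

The result would support the straightforward conclusion that these purified HCV particles alone do not elicit detectable IL-1β secretion from THP-1 macrophages differentiated this way, at MOI 0.001–2 over 12 hours. It would not exclude responses in primed cells, to transfected viral RNA or in liver macrophages.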